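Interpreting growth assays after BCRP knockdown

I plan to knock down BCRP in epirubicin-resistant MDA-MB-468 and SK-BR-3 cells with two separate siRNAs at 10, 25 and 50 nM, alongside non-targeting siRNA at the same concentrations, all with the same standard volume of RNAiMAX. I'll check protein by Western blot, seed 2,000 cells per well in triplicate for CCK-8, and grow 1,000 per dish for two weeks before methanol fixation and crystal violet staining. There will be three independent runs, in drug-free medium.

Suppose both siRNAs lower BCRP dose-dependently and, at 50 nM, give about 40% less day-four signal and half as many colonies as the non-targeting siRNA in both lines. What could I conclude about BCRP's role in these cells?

If the conclusion that BCRP supports growth proved wrong despite good controls, the fault would have to be something that distinguishes both targeting siRNAs from the non-targeting one.

Transfection stress is the first candidate, since RNAiMAX and 50 nM duplex can slow growth. However, the comparison cells receive the same lipid volume and RNA concentration, so that burden is already in the baseline. To explain the result, it would have to fall much more heavily on both BCRP-targeted cultures, in both lines. There is little reason to expect that.

Sequence-specific off-target silencing is what the non-targeting control cannot see, and it becomes more likely at 50 nM. Here, though, two separate sequences would each have to impair growth by a similar amount in two cell lines. Provided their seed sequences differ, this is possible but less likely than an effect of their shared target. Growth inhibition that tracks protein loss at 10 and 25 nM would strengthen the case, and rescue with siRNA-resistant BCRP would be the firmest confirmation.

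The last candidate is the readout. CCK-8 measures cellular reducing activity, which could fall without any change in cell number. Yet a purely metabolic artefact would not halve the number of crystal violet colonies. The fading of knockdown over two weeks would tend to understate that effect.

The reasonable conclusion is that BCRP supports growth and colony formation in these two epirubicin-resistant lines in the absence of drug, with knockdown costing about 40% of the day-four signal and half the colonies. The assays do not separate slower division from reduced survival, or show that transport activity is required. Whether BCRP causes the epirubicin resistance would need a drug dose-response comparison after knockdown.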